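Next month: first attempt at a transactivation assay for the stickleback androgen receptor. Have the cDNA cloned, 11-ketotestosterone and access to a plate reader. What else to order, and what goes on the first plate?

Order an androgen-responsive firefly reporter such as MMTV-luc, a Renilla control plasmid, dual-luciferase and transfection reagents, white 96-well culture plates, phenol red-free medium, charcoal-stripped serum and DHT. Borrow HEK293 cells and a human AR plasmid. Check that your cDNA is in a mammalian expression vector and the reader measures luminescence.

Per well, start with 10 ng receptor, 80 ng reporter and 5 ng Renilla. Dose the next day and read 24 hours later.

On the first plate, run triplicates of vehicle and 11-ketotestosterone from 0.01 nM to 1 µM in tenfold steps, keeping solvent at 0.1%. Add empty vector with and without the top dose, human AR with and without 10 nM DHT, and untransfected blanks. If only human AR responds, check fish receptor expression and try dosing at 28 to 30°C.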